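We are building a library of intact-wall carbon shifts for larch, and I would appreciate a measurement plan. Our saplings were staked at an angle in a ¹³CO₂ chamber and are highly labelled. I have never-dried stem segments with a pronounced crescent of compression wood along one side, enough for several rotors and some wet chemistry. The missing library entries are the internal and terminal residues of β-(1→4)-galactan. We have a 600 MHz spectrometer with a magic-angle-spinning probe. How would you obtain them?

Pack the crescent in one rotor and wood from across the pith in another. This opposite wood is your galactan-poor reference. You will probably need it because compression-wood galactan tends to be relatively immobile and disordered, even when fresh. Its broad signals overlap cellulose, so the customary INADEQUATE yields only pieces of the assignment, however you polarise it. Humidifying is unlikely to help.

1. Test whether larch behaves this way, since the approach rests on severe compression wood from a single pine species. Compare 1D cross-polarisation (CP) with direct polarisation at 2 s and 20 s delays. If the short delay favours sharp galactan peaks, use direct-polarisation INADEQUATE. If the carbohydrate region remains broad, continue below.

2. Acquire matching 2D ¹³C–¹³C CP proton-driven spin diffusion spectra of the two woods with 30 ms mixing. This confines most cross peaks to one residue, whereas 400 ms reaches adjacent polymers. Use room temperature, 12 kHz spinning, a 1 ms ramped contact, 2 s recycling and roughly 7 ms of indirect acquisition.

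3. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.

4. Slice each spectrum at galactose C4, its most distinctive carbon. Use 78.5 ppm for internal residues and 69.5 ppm for terminal ones.

5. Remove the shared background by computing compression slice − k × opposite slice. Begin with the k that equalises cellulose at 89 ppm, then try higher and lower values. Accept only peaks whose positions persist.

6. Look for a complete, probably broad, galactose pattern in each difference. Internal residues should give C1 around 105 ppm, C2, C3 and C5 between 72 and 76 ppm, and C6 around 62 ppm.

7. Confirm enrichment on spare material by immunolabelling or solution-state HSQC.

Enter only shifts in your library. The differences cannot measure content, because the reference contains some galactan and its other polymers differ too.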